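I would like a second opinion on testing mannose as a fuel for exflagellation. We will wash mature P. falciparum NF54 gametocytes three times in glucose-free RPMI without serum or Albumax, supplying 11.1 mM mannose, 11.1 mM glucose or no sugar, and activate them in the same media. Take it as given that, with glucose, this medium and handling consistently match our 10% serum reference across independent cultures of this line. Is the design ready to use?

An exflagellation centre appears when a male has come through washing in good condition, received its activation signals and found enough fuel to release gametes. A low count points to the fuel only when the rest of the preparation is dependable.

That is ordinarily the difficulty with NF54 in medium lacking serum and Albumax: counts fluctuate between experiments even with ample glucose. The remedy is to retain 0.1% human serum, which restores the response while contributing only about 5 µM glucose. Your serum-free glucose control, however, already matches the 10% reference from culture to culture, using the same line and handling. You have no lost reliability to recover.

Keep the washes warm and matched to each arm. Activate at room temperature with 100 µM xanthurenic acid and count centres at 20 minutes, ignoring cells that have merely rounded up, as glucose-starved males do that too. Compare mannose with the glucose and sugar-free samples from the same culture. Go ahead in your serum-free medium as designed.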